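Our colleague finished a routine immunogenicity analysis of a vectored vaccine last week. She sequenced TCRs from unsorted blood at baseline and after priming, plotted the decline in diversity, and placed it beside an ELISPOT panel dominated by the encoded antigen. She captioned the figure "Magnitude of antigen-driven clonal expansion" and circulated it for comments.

Using baseline as the reference is customary, but it assigns the antigen everything that followed the injection. The particles and residues from their production may expand T cells as well, and an antigen-free preparation can depress diversity about as far as the vaccine. Her ELISPOT cannot apportion the decline, because it sees only cells making one cytokine against the peptides she supplied.

The essential revision is to repeat the experiment with an empty-vector arm, produced, dosed, delivered and bled in the same way. After subsampling to a common depth, she should take the exponential of Shannon entropy for each sample and compare the animals' log10 after-to-before ratios across arms. Only an additional decline in vaccinees supports an antigen effect on diversity.

If the arms look alike, the antigen may still have worked. She should total the frequencies in bins divided at 0.01%, 0.1% and 1%, paying particular attention to the highest, and seek V/J biases confined to vaccinees. Differences must stand out against animal-to-animal variation. Meanwhile, her caption should read "Repertoire changes following immunization."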